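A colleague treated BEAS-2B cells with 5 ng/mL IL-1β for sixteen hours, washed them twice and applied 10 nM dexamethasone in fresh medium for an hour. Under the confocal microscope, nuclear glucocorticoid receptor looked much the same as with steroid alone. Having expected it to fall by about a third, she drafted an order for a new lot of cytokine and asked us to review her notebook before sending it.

The order can wait, because fully active IL-1β could give this result. A fall of around 30% is the expectation when overnight exposure continues through the steroid hour. Her challenge medium contained no cytokine, so the appropriate prediction was little or no change. Sixteen hours of conditioning does not guarantee an effect that outlasts one hour of withdrawal, even if some receptor has been lost.

She should repeat with the same lot, supplying IL-1β overnight only, with the steroid only, in both periods, or in neither. All wells need the same washes, including vehicle and cytokine-only controls. After setting steroid-only nuclear intensity to 100, she should calculate (continuous − overnight only) − (challenge only − steroid only) across independent repeats. A negative value indicates more than additive inhibition.

If only the continuous arm falls, and 1 µg/mL IL-1 receptor antagonist reverses it, the schedule explains her first attempt. If that arm is also flat, she should titrate the cytokine and check its activity, remembering that the expected size comes from just one cell line.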